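# Measuring mitochondrial volume and SDH activity in the same cell

## Can I stain with MitoTracker first?

In cultured human airway smooth muscle cells, loading with MitoTracker Green FM (200 nM, 15 minutes) lowers maximal succinate dehydrogenase (SDH) activity measured by tetrazolium reduction. This happens despite extensive washing and an artificial electron carrier. No correction factor is established.

Dye binding to mitochondrial thiols is a possible but unproven cause. Solvent, Hoechst counterstain, washing or illumination could instead be responsible. Effects with MitoTracker Red, at lower doses, or in other donors and cell types are not established.

## Which label should I use?

Use matrix-targeted GFP, which does not detectably change activity in these cells. Incubate with CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, wash with PBS, then withdraw serum for 48 hours. Expect only about 60% of cells to be labelled.

Keep one label throughout, because GFP gives higher mitochondrial volume densities than MitoTracker Red, although the two correlate closely.

If population averages are enough, measuring volume with dye and activity in separate, unstained dishes is workable.

## How do I make both measurements?

1. Image evenly labelled cells in 0.5 µm confocal slices. Deconvolve and threshold, then divide mitochondrial volume by cell volume to obtain volume density.
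2. Add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C. For cells permeabilised with saponin (25 µg/mL, about one minute), use 10 mM succinate. Include a succinate-free control.
3. Record calibrated optical density (OD) in transmitted light at 570 nm every 15 seconds, excluding the nucleus. Fit the linear period, about the first eight minutes.
4. Calculate the rate in M/min as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length). Take optical slice thickness in centimetres as the nominal path length, and keep it fixed across samples. Divide by volume density for activity per mitochondrial volume.

## How do I know whether I can keep my dye?

Compare activity in unlabelled, mock-loaded (everything except MitoTracker) and dye-loaded sister wells, identically imaged, across a few independent cultures. If only dye-loaded wells drop, use separate dishes or GFP checked against untransduced cells. If mock-loaded wells also drop, change the loading procedure and retest. If neither drops, keep the dye under those conditions. If you cannot check, use GFP.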